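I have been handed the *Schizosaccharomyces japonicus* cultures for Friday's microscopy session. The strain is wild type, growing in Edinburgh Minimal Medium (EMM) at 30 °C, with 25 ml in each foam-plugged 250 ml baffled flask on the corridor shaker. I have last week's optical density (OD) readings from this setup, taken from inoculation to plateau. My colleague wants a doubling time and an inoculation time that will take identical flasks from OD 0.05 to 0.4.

Is there any reason to doubt the medium? There would be if these cells had to grow without oxygen. The species manages that without added sterols, and can reach roughly aerobic rates in EMM at 37 °C, but laboratories have had mixed results with anaerobic EMM and nobody knows why. Anyone doing that work should check it with a pilot under their own conditions, after an anaerobic preculture in EMM, because lipids made in air support a few misleading divisions. Yeast extract with supplements and buffered, supplemented yeast nitrogen base would be the tested fallbacks.

My flasks, though, hold shallow cultures shaken in room air under foam plugs. They are aerobic, so the cells can keep making sterols and unsaturated fatty acids. I will keep EMM and use the existing readings in the ordinary way.

1. I will subtract the medium blank and plot ln(OD) against time, using readings within the photometer's linear range.
2. I will fit the straight portion to get the slope μ. The doubling time to report is ln(2)/μ.
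3. I will read the lag from the same plot and confirm that OD 0.4 comes before the curve bends toward its plateau.
4. I will calculate the incubation time as lag + ln(0.4/0.05)/μ. That is an eightfold increase, so it comes to the lag plus three doubling times.
5. I will grow the starter in EMM at 30 °C just as it was grown last week, so that the lag should be similar, and count back from the microscope booking to decide when to dilute it to 0.05.
6. On Friday I will take a reading about one doubling before the session, expecting roughly 0.2, and hand the flasks over when they reach 0.4.

The data I already have are enough, so I can send the schedule today.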